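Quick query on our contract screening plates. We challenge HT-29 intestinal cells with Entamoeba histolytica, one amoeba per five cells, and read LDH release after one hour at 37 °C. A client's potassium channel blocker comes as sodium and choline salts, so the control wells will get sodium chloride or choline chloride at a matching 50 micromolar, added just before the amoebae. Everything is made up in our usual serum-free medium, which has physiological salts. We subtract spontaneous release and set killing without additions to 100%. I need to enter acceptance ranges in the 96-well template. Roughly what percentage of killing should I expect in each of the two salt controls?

An extra 50 micromolar sodium chloride sits on a background of roughly 140 millimolar sodium, a change of about 0.04%. The chloride increment is similarly tiny, and either salt adds only about 0.1 milliosmole per litre. I can't see that shifting membrane potential, cell volume or amoebic motility.

Choline deserves more thought, because it is a nutrient and a weak cholinergic agonist as well as a counterion. HT-29 cells have muscarinic receptors, and stimulating them could alter the calcium and potassium fluxes involved in killing. However, substantial receptor activation or direct potassium channel block by choline generally needs concentrations approaching or exceeding millimolar. The familiar effects of replacing sodium with choline involve over a thousand times this dose.

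Could it feed either cell enough to matter? Both use choline for phospholipids, but ordinary culture media already supply several to tens of micromolar. Even if this medium has none, addition just before a one-hour challenge leaves little time to remodel membranes. Nor does choline resemble the sugars that compete for the amoebic galactose-binding lectin, so adherence should hold.

That leaves the readout. Neither salt should inhibit LDH, absorb at the assay wavelength or lyse cells at this concentration, so the usual spontaneous release subtraction remains valid. Because both are made up in the assay medium, they introduce no solvent or serum. Variation in amoebic vigour will change absolute killing between runs, but normalizing to wells without additions removes most of that, leaving mainly pipetting scatter.

Enter 100% as the expected killing for both sodium chloride and choline chloride, with an acceptance range of 85 to 115% for each replicate mean. I am very sure of the sodium expectation and fairly sure of the choline one, while the width reflects my estimate of ordinary assay noise.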